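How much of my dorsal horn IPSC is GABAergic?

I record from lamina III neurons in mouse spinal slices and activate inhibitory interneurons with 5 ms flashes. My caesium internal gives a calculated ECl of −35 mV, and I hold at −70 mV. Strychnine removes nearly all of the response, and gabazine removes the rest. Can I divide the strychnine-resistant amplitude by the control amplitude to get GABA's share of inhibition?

Each IPSC arises from a conductance multiplied by a driving force, I = g(V − E). Even in dialysed cells, GABA-A and glycine responses can reverse 10–15 mV apart and up to about 30 mV below calculated ECl. You could be holding almost at GABA's reversal, understating its contribution severalfold.

Measure both current-voltage relations in every cell:

1. With QX-314 inside, step from −105 to +15 mV in shuffled 10 mV increments, flashing late in each step.
2. Repeat in strychnine, then add gabazine to confirm complete block.
3. Subtract the baseline and average 4–20 ms after flash onset.
4. Correct voltages for junction potential and uncompensated series resistance.
5. Fit splines. The strychnine curve is GABA, and control minus strychnine is glycine.
6. Take both slopes at −60 mV and report g_GABA/(g_GABA + g_gly), stating your flash duration and window.

Labs disagree about this separation, so check your own zero crossings. If they coincide, your current ratio is enough.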